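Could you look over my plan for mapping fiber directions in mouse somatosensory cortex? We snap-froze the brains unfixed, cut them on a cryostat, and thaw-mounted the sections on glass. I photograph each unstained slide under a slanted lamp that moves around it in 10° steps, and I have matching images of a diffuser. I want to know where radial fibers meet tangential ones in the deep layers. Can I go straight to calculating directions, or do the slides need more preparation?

A map made hastily from the raw frames could mistake uneven illumination for fiber direction, so apply your diffuser correction first. The slides need no further preparation.

Preparation does become a concern in this technique, computational scattered light imaging, when tissue is paraffin-embedded. Removing the wax with xylene drops gray matter orientations into noise, which is why those sections should be scanned beforehand. Yours were frozen and cut on a cryostat, so they have undergone no dewaxing, and fresh-frozen tissue works without wax.

Proceed as you intended. Confirm that the exposure was constant around the circle and that nothing saturated. Divide each photograph by the blurred, normalized diffuser image for its angle. At every pixel, plot intensity against lamp angle and pair the peaks lying roughly 180° apart. Each pair gives an in-plane orientation of (φ₁ + φ₂)/2, modulo 180°, and pixels with two pairs mark the crossings you want. Trust patterns that are locally coherent and repeat in neighboring sections, remembering that oriented structures other than axons also contribute.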